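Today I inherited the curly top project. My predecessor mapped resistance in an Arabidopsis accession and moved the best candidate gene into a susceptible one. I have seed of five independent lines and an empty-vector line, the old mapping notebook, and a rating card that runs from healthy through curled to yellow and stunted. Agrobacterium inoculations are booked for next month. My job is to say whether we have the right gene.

Most people would pick up the card and look for plants as healthy as the donor. But I am testing one gene, which may supply only part of that protection. A green plant with a tenth of the virus could still curl, and the card would call it diseased. I should check whether resistant homozygotes in the notebook already fell short of the donor.

So I need separate 1 to 5 scores for yellowing, curling and stunting, never pooled. I'll read ten plants per line blind, beside their mocks, around days 10, 14 and 28. Each symptom gets a Mann–Whitney comparison with empty vector, corrected for multiple testing. Young-leaf qPCR will give me control load divided by line load.

I'll say yes if independent lines repeatedly have less virus and any one symptom reduced. The precedent is thin, so I must find out which symptom responds and commit to it before repeating. A yes also needs bacteria-free inoculation to exclude blocked delivery. Before saying no, I'll check the isoform and protein.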